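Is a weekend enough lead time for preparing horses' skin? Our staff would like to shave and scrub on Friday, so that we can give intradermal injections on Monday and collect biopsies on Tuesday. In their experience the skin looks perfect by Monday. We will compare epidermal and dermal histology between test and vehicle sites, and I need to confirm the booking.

You cannot count on it. Four days after shaving and antiseptic scrubbing, a horse's skin may look perfect while sections show focal ulcers and inflammation. This can affect the prepared patch well away from the needle, including your vehicle sites, and can obscure whatever the test material does to the epidermis.

Simply booking an earlier day is guesswork, because healing time has not been established. Nor is it clear how much injury comes from the blade and how much from the scrub.

I would use clippers gently before Monday's injections and save the razor, which makes sectioning easier, for the moments before Tuesday's biopsies. Inflammation should then have little time to build. That remedy has not been validated, so examine a few trial biopsies first.

In the main experiment, keep preparation and local anaesthetic uniform across injection sites. Collect untouched skin and prepared skin without an injection, then score each layer blind. Only ulceration beyond the prepared controls implicates your material, while matching ulcerated controls does not clear it.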